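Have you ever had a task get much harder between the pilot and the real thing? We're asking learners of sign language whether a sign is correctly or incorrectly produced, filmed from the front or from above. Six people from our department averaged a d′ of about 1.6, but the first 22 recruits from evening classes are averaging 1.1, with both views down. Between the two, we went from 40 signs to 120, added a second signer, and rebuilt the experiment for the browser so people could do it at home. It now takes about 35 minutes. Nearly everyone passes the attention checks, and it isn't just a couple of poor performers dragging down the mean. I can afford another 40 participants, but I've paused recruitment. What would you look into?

My first suspect is the participants. Colleagues tend to be more practised observers and may know more signs, and an estimate from six people is noisy anyway.

Start by rescoring only the original 40 signs with the original signer. If d′ recovers, separate the new signer from the new vocabulary, and ask the tutors which signs they've taught. Then compare early and late trials, adding breaks if performance falls. If neither explains it, have your pilot six do the browser version at home. A drop would point to video size or playback, while another 1.6 would point to the sample. If the rebuild mixed previously blocked views, have them try counterbalanced blocks too, since switching might distract people or make the familiar front view seem "correct", though that's untested for signs.

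Unless that reveals a fault, I'd resume unchanged. A d′ of 1.1 leaves plenty of room to compare views, though I'd recheck power for 62 people.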